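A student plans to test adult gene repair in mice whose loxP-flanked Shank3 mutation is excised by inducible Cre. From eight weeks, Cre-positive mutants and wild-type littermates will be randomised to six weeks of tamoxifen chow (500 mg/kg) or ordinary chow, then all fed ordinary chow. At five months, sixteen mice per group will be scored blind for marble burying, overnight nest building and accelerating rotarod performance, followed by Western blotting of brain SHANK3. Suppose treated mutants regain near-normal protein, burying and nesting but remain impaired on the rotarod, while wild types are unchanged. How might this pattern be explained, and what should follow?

The tempting reading is that some behaviours need SHANK3 continuously while others depend on its presence during development. I want to check what else separates these groups before accepting that.

Tamoxifen chow reduces food intake and weight, which could affect all three tests. But dosing ends at fourteen weeks, leaving roughly two months for recovery, and the treated wild types are unchanged. A lingering effect would have to be specific to mutants and large enough to hide a motor rescue, which seems unlikely. Body weights at testing would provide an easy check.

Would the wild types also cancel any effect of Cre? They would only if they carry it, and the wording leaves that open. Both mutant groups have the transgene, so it cannot by itself explain their difference in burying and nesting, and Cre toxicity would hardly be expected to improve nests. A transgene-related motor deficit could, however, persist in both. It would have to account for essentially the whole remaining rotarod gap, which is less likely than persistence of a Shank3 phenotype, but I'd make sure the wild types include Cre carriers.

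Finally, a brain homogenate averages over regions. Near-normal protein argues against widespread failure of excision, but a poorly recombined population in striatum or cerebellum could contribute little to the blot and matter greatly for coordination. This is possible, although nothing here specifically points to it.

My likeliest explanation is therefore a real but selective rescue. Adult SHANK3 restoration is sufficient to recover burying and nesting, while the motor deficit reflects earlier circuit changes that it does not reverse within this period. I'd proceed with Cre-matched wild types, confirm restoration in striatum and cerebellum, and separate initial rotarod performance from learning across trials. The decisive follow-up is early postnatal induction with the same controls. Motor rescue then, at comparable regional protein levels, would support a developmental window.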